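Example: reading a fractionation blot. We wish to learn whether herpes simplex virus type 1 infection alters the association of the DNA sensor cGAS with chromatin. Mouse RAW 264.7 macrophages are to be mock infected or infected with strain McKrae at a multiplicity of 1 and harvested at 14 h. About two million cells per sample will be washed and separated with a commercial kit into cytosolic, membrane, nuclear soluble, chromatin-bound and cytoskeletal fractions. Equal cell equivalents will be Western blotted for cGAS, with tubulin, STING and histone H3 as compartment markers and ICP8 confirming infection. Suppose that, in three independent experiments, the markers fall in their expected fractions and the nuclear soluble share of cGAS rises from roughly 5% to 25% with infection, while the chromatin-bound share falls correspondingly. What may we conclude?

I first want to size the shift: about a fifth of all cGAS changes fraction. At a multiplicity of 1, at most roughly 63% of cells are initially infected, so without further spread, each would need to shift about a third of its cGAS. That is plausible over 14 hours.

Could dying cells supply this instead? Roughly a fifth of the recovered cells would have to release all their chromatin-bound cGAS, while retaining it in their nuclei. Washing removes much of the dead material, and extensive chromatin breakdown or leakage should displace H3 or tubulin. Those markers stay put, so I doubt death dominates.

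I also wonder whether the extraction could run out of capacity. Two million cells is an ordinary kit load, and equal cell equivalents with reciprocal changes in two fractions argue against a simple loading or recovery difference.

I would conclude that HSV-1 infection shifts about 20 percentage points of cGAS from the chromatin-bound to the nuclear soluble fraction, a roughly fivefold rise in the soluble share, consistent with release from or weakened association with chromatin. This is a population average, and it does not by itself show the mechanism or that the released cGAS is active.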